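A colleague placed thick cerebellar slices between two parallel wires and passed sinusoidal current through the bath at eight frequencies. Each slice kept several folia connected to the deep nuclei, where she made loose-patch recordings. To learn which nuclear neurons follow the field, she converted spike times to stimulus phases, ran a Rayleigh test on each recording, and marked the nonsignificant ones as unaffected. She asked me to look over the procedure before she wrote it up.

These spikes come from neurons that pool input from Purkinje cells on a folded sheet. Cells facing opposite ways are excited on opposite half-cycles, so their shared target can fire at two phases 180° apart. The Rayleigh test sums phase vectors, and equal opposing peaks cancel however sharp they are. Her unaffected group could therefore include tightly locked neurons.

She should plot a phase histogram for each neuron at each frequency, then calculate both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))| from its N phases θ. Doubling brings opposite peaks together. The larger value should decide responsiveness. For independent spikes it exceeds 2.3/√N by chance about 1% of the time, and with eight frequencies to test, 4.2/√N is a conservative cutoff. Bursty cells need their chance level checked with false periods unrelated to the stimulus.

A significant response is bimodal only if PLV2 exceeds PLV1. How often that happens in slices is uncertain, so she should count such cases after excluding artifact harmonics and spikes lost at both current extremes.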